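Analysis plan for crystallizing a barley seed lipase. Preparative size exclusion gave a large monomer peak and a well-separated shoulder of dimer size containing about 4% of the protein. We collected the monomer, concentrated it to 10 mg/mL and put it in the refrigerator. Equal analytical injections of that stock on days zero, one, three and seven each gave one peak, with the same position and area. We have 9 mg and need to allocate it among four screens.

We will screen the refrigerated monomer stock as usual. Extra handling is needed when monomer and dimer slowly interconvert. A few cold days can then turn a scarce dimer into the main species, and the two should be separated just before screening because only one may crystallize, and only while fresh. Our concentrated stock formed no dimer and lost no material in a week, so ageing and refractionating it would gain nothing. We will divide enough among the four screens, set the trays, and flash-freeze the remainder for optimization.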